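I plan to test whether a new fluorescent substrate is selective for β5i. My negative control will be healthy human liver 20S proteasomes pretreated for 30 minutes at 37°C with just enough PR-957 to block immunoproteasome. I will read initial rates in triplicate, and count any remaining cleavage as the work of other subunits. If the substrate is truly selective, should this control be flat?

Your control relies on a treatment strength established on one target being sufficient for its relatives. Related targets often have different thresholds, and the less sensitive ones then seem not to be targets at all. A feeding rat may ignore a chin poke from the strongest filament in a paw-testing set, yet withdraw from a stiffer one.

Your paw is immunoproteasome, but liver also carries β5i in intermediate particles. If some of those remain active, even a perfectly selective substrate will be cleaved. So I would expect some residual signal, and you could discard a good substrate for apparent cross-reactivity.

Specifically, β1–β2–β5i needs more PR-957 for full inhibition than the other β5i subtypes. This comes from engineered cells, so confirm it in your hands. Using Suc-LLVY-AMC, titrate purified β1–β2–β5i and standard proteasome from 10 nM to 10 µM, with matched enzyme and pre-incubation. Make your control at a dose that completely blocks the former and spares the latter, since blocking β5 would conceal real cross-reactivity. Then immunodeplete β5i from the liver preparation. Any residual cleavage due to β5i particles should fall.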